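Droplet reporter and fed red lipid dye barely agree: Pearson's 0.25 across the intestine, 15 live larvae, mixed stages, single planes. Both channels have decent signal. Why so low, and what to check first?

My best bet is that the dye is labelling a different compartment. Fed Nile Red goes mainly to gut granules, which are lysosome-related organelles, and red BODIPY fatty acids can label both granules and droplets. Check this first by imaging blue autofluorescence alongside both channels in a few older larvae, with an undyed control. Red spots that match the autofluorescence and lack the reporter are granules.

The next possibility is geometry. Surface reporters such as DHS-3::GFP form rings while the dye fills the core, so even perfect labelling can give a low Pearson's. Zoom in and draw line profiles across some large droplets. If red sits between two green peaks, the labels agree, and you should score the fraction of rings containing dye instead.

If the patterns match but are offset, suspect movement or channel registration. Immobilise well, switch channels by line, and check alignment with multicolour beads. Dye in the gut lumen also lowers the correlation, so mask it out.

For the next run, use synchronised L4s and short stacks of the same intestinal region, with one value per animal. If granules dominate, try red BODIPY C12 in place of Nile Red, or fix and stain with LipidTOX Red. Use brief formaldehyde fixation and check that the reporter survives, since alcohols can distort droplets.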